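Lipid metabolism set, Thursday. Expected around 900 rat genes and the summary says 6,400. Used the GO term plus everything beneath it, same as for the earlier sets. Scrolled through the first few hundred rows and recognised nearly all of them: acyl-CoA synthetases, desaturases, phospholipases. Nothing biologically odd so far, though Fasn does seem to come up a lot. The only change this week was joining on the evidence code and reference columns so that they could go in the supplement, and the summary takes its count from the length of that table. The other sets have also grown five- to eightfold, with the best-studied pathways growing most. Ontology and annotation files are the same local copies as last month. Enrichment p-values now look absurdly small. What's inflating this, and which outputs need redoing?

You're almost certainly counting annotation rows as genes. Joining on evidence code and reference gave each gene a row for every supporting annotation, and the summary reports the table's length. That explains the repeated Fasn, the sensible-looking names and the greater growth in well-studied pathways, which have more papers behind each gene.

To confirm it, count distinct gene IDs in the joined table. You should get about 900, and since the input files haven't changed, the distinct IDs for any older set should match last month's exactly. If extra genes remain, check for a full or right join, or a join on symbols. If some are missing, an inner join may have dropped them.

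Keep two tables from now on. The membership table should have one row per set and stable gene ID, and feed every count and test. The evidence table is for the supplement, where you can collapse codes and references into one row per gene if you like. Build it from the already filtered annotations, because joining the full file on gene alone attaches references for unrelated GO terms. Deduplicate membership on set and gene ID specifically, since whole rows differ in their evidence and will survive.

Redo everything that has read the joined table since the change, for all sets: sizes, overlaps, percentages, enrichment tests, and any figures or text based on them. Duplicates counted as independent genes would explain the tiny p-values, so check that the query list and background are unique too. Rerun the multiple-testing correction across all sets and reapply any size filters, which may have wrongly excluded some. You can't just rescale the results, because uneven duplication can change the ranking. Earlier outputs and the downloads are fine, but tell anyone who received this week's numbers.

Finally, make the script stop if any set and gene pair appears twice, and check that rerunning one of last month's enrichments gives the same p-values.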